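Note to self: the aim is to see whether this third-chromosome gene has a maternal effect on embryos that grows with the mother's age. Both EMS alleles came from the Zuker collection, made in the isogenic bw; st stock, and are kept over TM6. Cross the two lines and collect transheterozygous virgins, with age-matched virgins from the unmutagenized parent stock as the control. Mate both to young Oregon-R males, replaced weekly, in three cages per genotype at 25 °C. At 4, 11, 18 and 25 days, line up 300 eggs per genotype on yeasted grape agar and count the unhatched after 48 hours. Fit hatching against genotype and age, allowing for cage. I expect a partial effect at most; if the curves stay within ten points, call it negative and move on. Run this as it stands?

Your cross deals with the usual EMS worry, since independent second-site recessives should be complemented in the transheterozygotes. The parent stock also matches the shared third chromosome and the eye-color mutations. Weekly young males limit paternal aging and sperm depletion, and 48 hours is about twice the normal hatching time, so a modest delay won't be scored as death.

Counting noise is tolerable, though not negligible. With 300 eggs per genotype and hatching near 80%, the standard error of a difference is about 3.3 points before cage variation. A ten-point gap is detectable there, especially if it builds across ages.

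But that assumes the controls keep hatching well, and nothing you've stated establishes it. Both sets of mothers are homozygous for the same isogenized third chromosome, and probably much of the second. Outcrossing to Oregon-R gives the embryos hybrid genomes, but the eggs are still made by inbred mothers. Any background decline in egg quality or fertilization is matched between your groups, yet it shrinks the gap you can see.

How bad would it need to be? Suppose your gene kills a quarter of otherwise viable embryos from old mothers. With controls at 90%, you get a gap of about 22 points. At 40% you get just ten, and at 20% you get five. An effect that grows with age could then look flat or even fade, and your rule would discard it. I don't know that this stock falls that far, but 40% from 25-day-old inbred females is quite plausible. More eggs would not repair a cutoff that has changed its meaning.

So I would keep the cross but not yet accept the stopping rule. Start aging a cage of parent-stock females with Oregon-R males now, while you expand and cross the lines, and measure hatching through day 25. If it stays above roughly 70%, carry on as written. If it falls well below, treat a small gap as inconclusive and move to a hybrid background, comparing each allele over a deficiency with the parental chromosome over that same deficiency. I'm confident the check is worth one cage, though it may well show your control is fine.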